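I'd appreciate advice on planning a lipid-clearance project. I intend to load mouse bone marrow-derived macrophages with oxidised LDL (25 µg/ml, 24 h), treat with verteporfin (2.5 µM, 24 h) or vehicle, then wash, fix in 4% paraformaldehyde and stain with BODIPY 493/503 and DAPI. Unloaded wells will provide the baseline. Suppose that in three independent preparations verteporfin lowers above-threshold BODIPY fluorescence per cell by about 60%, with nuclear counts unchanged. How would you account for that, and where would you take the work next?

BODIPY 493/503 works best on neutral lipid droplets in cells containing no competing chromophore. Your cells depart from that in two ways. Oxidised LDL leaves some cargo in lysosomes, and the dye neither reports free cholesterol well nor distinguishes cholesterol ester from triglyceride. That limits which lipid you can name, but a large fall would still suggest smaller neutral stores.

Verteporfin is also a lipophilic photosensitiser, so residual drug could quench or bleach the dye, with thresholding magnifying the loss. However, its red emission lies outside the BODIPY channel, it absorbs weakly where BODIPY emits, and efficient quenching would need roughly millimolar levels in the droplets after washing. I doubt this explains 60%. Keep the cells dark, image BODIPY before DAPI, and check by adding verteporfin to fixed vehicle wells before washing and staining. Unchanged nuclear counts argue against substantial cell loss.

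The likeliest explanation is a real reduction in stored neutral lipid, though not necessarily by 60% in mass. Next, measure free and esterified cholesterol and triglyceride per unit protein, including a sample taken before treatment to distinguish clearance from halted accumulation. Then measure cholesterol efflux to apoA-I and HDL, and labelled oxidised LDL uptake, to locate the mechanism.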